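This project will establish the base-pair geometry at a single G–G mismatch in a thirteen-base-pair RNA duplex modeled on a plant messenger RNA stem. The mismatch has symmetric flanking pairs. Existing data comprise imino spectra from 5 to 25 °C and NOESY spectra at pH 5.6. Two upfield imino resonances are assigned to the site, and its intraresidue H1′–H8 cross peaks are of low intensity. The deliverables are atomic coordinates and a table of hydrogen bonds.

A quick calculation would report two anti guanines with two bonded iminos, and both conclusions could be false. Interconversion between syn–anti and anti–syn can suppress the syn NOE through broadening, and an unbonded imino can persist under these conditions.

Our provisional model will therefore be an exchanging Hoogsteen pair, with the anti imino and amino groups bonded to the syn O6 and N7, respectively. Given the symmetric flanks, the two imino resonances will be assigned to states, each receiving signal from both residues. Broadened peaks will supply no distances.

The deciding experiment will use a single N1-methylguanosine substitution to hold one orientation. We will call that residue syn if carbon–proton correlation places its C8 approximately 4 ppm downfield of helical anti values and its H1′–H8 NOE approaches the cytosine H5–H6 intensity.

Because precedent for trapping is limited, we will also require loss of the syn imino with minimal movement of the others. Widespread shifts will disqualify the analogue. If it passes, each orientation will be refined separately, allowing trans α and γ torsions at the syn residue.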